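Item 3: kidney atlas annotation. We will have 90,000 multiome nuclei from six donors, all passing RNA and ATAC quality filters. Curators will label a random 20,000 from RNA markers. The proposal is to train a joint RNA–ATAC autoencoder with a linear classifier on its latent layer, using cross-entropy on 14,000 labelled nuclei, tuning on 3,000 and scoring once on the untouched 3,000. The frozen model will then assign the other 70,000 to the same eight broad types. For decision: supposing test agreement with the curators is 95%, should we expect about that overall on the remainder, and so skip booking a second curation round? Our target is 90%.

The 3,000 test nuclei have to stand in for 70,000 others, so I want to know whether the two groups could differ. Kidney nuclei certainly vary by donor, preparation and cell type. However, the labelled set is drawn at random from the same 90,000, after the same quality filters. With an ordinary random split of that set, the test nuclei represent the same mixture as the remainder, including its ambiguous cells.

Sharing donors between training and testing would bother me if the claim concerned a seventh donor. Here the model will label only more nuclei from the same six, so any donor-specific features it learns are equally available in both groups. Missing or poor ATAC data could also create a mismatch, but every nucleus has passed the filters for both modalities. Tuning has its own 3,000, and the test set is scored once before the frozen model is applied, so selection of a lucky model should not inflate the score.

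The eight types need not be equally easy. Abundant proximal tubule cells could dominate the average while a rare type does worse. Yet the target is overall agreement, and random sampling already gives each type approximately its proper weight. Similarly, labels based on RNA markers may sometimes disagree with chromatin or with biological truth, but the quantity being predicted is agreement with these curators, which is exactly what the test measures.

That leaves sampling error. At 95% agreement on 3,000 nuclei, the standard error is the square root of 0.95 times 0.05 divided by 3,000, or about 0.4 percentage points. A 95% interval runs from roughly 94.2% to 95.8%, and chance variation among the 70,000 adds very little. The target lies more than twelve standard errors below the estimate. In counts, I expect around 3,500 disagreements where 7,000 would be tolerated.

Given that test result, I would expect about 95% overall on the remainder, assign those nuclei with the frozen model, and skip booking the second curation round.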